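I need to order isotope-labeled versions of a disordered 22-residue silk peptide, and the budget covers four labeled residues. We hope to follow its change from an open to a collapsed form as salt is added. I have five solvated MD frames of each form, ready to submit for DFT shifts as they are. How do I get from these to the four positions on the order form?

Your order depends on ranking nuclei reliably, so take the waters out before DFT. Each frame's particular solvent arrangement perturbs the shifts, and with five frames that noise could make most good labeling sites look useless. A continuum gives worse absolute amide proton values, but its bias mostly subtracts away.

First relax each peptide with PM7 in a fixed water shell, then discard the shell. Run UCBShift-X and SPARTA+, which cost almost nothing and can resolve states at least as clearly as DFT. Follow with GIAO calculations in COSMO (ε = 78.4).

Rank all nuclei by the gap between state means divided by the square root of the average within-state variance. Do not preselect by atom type, which says little about sensitivity. Buy labels for four residues whose observable nuclei exceed 3.29, preferably by several methods. Avoid relying on amides that gain an internal hydrogen bond on collapse.

Findings vary among groups, so before paying, recompute your shortlist with waters present and see how both gaps and variances move.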